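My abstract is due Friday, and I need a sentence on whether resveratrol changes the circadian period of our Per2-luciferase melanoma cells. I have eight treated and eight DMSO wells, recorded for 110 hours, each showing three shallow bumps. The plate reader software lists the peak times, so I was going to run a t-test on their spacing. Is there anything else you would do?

That quick test could put the wrong direction in your abstract. Shallow bumps can change shape between cycles, so peaks may indicate significant lengthening while another marker indicates significant shortening.

Over one window of the detrended traces, obtain periods from peaks, troughs, rising mean-crossings, falling mean-crossings, and a damped cosine fit. Run five separate resveratrol-versus-DMSO permutation tests with Bonferroni correction. Write "lengthened" or "shortened," with the range, if all signs agree. Call an isolated effect tentative. If significant results clash, write, "The effect on period was unresolved because its direction depended on the estimator."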